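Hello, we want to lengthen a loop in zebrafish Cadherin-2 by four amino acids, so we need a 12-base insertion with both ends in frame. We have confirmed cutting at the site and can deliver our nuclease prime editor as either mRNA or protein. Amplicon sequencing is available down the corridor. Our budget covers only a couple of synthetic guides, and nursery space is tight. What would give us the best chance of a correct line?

Use a pegRNA with a short homology arm, and try ribonucleoprotein first for an insert this long. Extend the scaffold with roughly 13 nt of homology template, your insert's reverse complement, and a 10–13 nt primer-binding site. The two outer segments are reverse complements of the PAM strand directly after and before the cut, respectively. Request protected ends, inject at one cell and incubate at 32°C.

A springRNA is simpler, but it depends on end joining and generally delivers severalfold fewer perfect insertions. I wouldn't pay for an abasic spacer to rescue it. Despite its success in cultured human cells, in fish embryos it reduces scaffold-bearing alleles with no clear increase in perfect ones. The percentage correct among edited reads can rise while your prospects stay the same.

Experience is limited to a few loci and mostly shorter inserts, so sequence around ten embryos individually first. Allocate nursery space according to exact reads divided by total reads, and later confirm each founder by sequencing its offspring.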